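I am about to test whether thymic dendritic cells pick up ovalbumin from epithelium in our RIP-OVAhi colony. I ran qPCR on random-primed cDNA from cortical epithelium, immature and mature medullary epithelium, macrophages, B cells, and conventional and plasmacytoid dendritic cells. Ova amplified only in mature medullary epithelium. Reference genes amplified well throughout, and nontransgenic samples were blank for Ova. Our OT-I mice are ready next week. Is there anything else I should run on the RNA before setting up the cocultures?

You can go straight to the cocultures. Extra RNA work matters when a transgene appears in cells that should lack it. That happens in RIP-mOVA thymus, where ordinary qPCR detects Ova in dendritic cells and other antigen-presenting subsets despite the shared promoter, possibly because standard cDNA includes antisense transcripts.

Your own survey found Ova only in mature medullary epithelium, as expected for RIP-OVAhi. Random primers copy RNA of either orientation, so your negative dendritic cells have no detectable transcript from either strand. Separating the strands would add little.

Sort the dendritic subsets using the same gates, exclude epithelial cells and doublets, and check purity. Culture each subset with dye-labelled OT-I cells without added peptide, then measure proliferation. Include matching nontransgenic dendritic cells as negatives and separate peptide-pulsed wells as positives.

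If the transcript-negative cells stimulate OT-I cells above the nontransgenic background, you can conclude that they acquired the antigen. State that ovalbumin is secreted in this line, since membrane-bound antigen may be transferred differently.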